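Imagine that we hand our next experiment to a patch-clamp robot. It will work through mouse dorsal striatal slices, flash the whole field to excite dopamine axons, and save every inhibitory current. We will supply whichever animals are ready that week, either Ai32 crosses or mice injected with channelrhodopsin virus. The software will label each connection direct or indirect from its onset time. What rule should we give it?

You might choose a single cutoff, but these currents arrive later in Ai32 mice, whoever holds the pipette. A cutoff learned from viral recordings could label direct Ai32 connections indirect.

So tell the software which route each mouse had, and give each route its own reference, a known monosynaptic connection recorded under the same conditions. Have it measure flash-to-current time sweep by sweep, then report each cell's mean and standard deviation separately. That standard deviation, the jitter, is low with both routes here. Add a constant to a list of numbers and their spread stays put, so precision will not warn you about the shift.

Why the delay? Our best guess is that the reporter makes less channelrhodopsin. That is unproven, and either route could be changing how terminals fire or release transmitter. Your rule comes out the same in any case. A matching latency with little jitter argues for a direct connection, without clinching it. Program the robot to compare latencies only within a route.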